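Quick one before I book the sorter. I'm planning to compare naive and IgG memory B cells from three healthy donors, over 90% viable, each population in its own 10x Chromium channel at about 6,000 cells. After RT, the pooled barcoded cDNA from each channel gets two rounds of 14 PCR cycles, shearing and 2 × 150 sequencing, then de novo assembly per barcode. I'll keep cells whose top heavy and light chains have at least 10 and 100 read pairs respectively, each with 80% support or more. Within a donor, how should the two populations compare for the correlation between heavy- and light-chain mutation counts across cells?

I start with the cell itself. Both chains mutate during the same germinal centre history, so heavily mutated heavy chains should tend to have heavily mutated partners. Naive cells should have essentially no mutations in either.

Could I lose that pairing on the way? At 6,000 recovered cells, I expect roughly 5% doublets, and most will show competing chains and fail the 80% rule. Stray RNA should be minor at this viability, and separate channels keep memory transcripts out of naive droplets. Pooled PCR can make chimeras, but each would have to outnumber the barcode's real product. Even 5% random pairing would only reduce a correlation of 0.6 to about 0.57.

Next I follow the sequence. Shearing leaves barcoded fragments of different lengths that tile the variable region, and consensus assembly removes scattered errors. An early error might occasionally add one mutation, which is small against roughly 10–30 in a memory heavy chain. The read thresholds leave behind some low-expressing cells, but shouldn't select for matching mutation counts.

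At the final count, I would watch the naive sample. With so little true variation, a few missorted memory cells could inflate Pearson's coefficient, so I would check the scatterplot and isotypes.

I expect a clear positive correlation in each donor's IgG memory cells, roughly 0.5–0.7, with heavy chains usually more mutated. Naive cells should cluster at zero, giving a weak correlation, or an undefined one if counts don't vary. I'd book the sorter.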